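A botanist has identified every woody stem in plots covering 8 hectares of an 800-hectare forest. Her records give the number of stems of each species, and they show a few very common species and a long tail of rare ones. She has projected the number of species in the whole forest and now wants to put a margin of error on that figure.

Build the margin from the s species and n stems actually counted. With logseries abundances, s = α ln(1 + n/α) fixes α, and the forest holds S = α ln(1 + N/α), where N = 100n.

The unseen number, U = S − s, varies by chance with variance about U. It also shifts by U/α − X + x per unit error in α, where x = n/(n + α) and X = N/(N + α). That error has variance about α/(s/α − x). Adding both contributions gives

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Report S ± 1.96√Var(S), conditional on the model. Fisher's variance, which plateaus at α ln 2, overlooks the unsurveyed 99% and makes this margin three to five times too narrow.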